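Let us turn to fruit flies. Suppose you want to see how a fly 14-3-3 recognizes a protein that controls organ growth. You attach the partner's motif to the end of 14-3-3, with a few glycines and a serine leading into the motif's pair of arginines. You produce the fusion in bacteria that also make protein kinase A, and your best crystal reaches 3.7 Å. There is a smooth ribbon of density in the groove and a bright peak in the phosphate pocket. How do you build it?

That serine leading into the arginines should catch your eye. Read backwards, it resembles a normal site. The kinase can apparently phosphorylate it, and 14-3-3 can hold it in reverse, so copying a familiar complex could mislead you. The evidence is slight, so check your own map. Trace from each nearby subunit's conserved C-terminal tryptophan and count residues to the phosphate. If a continuous path is too short for the motif's serine, suspect the linker. Refine both candidates identically in both directions, and compare omit density. Next time, leave serine and threonine out of the linker.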